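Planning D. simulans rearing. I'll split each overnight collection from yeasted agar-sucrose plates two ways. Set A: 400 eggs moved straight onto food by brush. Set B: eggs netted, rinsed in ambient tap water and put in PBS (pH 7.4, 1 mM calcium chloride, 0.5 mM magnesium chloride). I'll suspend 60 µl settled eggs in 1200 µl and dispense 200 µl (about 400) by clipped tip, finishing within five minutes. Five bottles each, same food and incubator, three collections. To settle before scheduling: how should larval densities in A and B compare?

I'm starting from the fact that egg pipetting was worked out for D. melanogaster. It relies on eggs that tolerate brief immersion, sink and pack predictably. D. simulans eggs are similar in size and have the same protective chorion and waxy waterproof layer. With no bleach involved, I can't see a tap-water rinse and five minutes in PBS killing enough to matter, and brushing carries its own small losses.

Next I check the dose. Each aliquot holds about 10 µl of settled eggs, and at roughly 0.01–0.015 µl per egg, plus loose packing and appendages, several hundred is reasonable. Counting one or two aliquots would confirm the figure of 400. Eggs do settle within seconds, so I'd resuspend before every draw, or the bottles will be uneven. Rinsing also removes some yeast and microbes, but that should have little bearing on hatching.

I'd expect about the same larval density in A and B, namely 400 times the shared hatch rate, or roughly 320–360 per bottle if 80–90% hatch. B will probably vary a little more between bottles, but I see no reason for a substantial systematic difference, so I'd schedule them as equivalent.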